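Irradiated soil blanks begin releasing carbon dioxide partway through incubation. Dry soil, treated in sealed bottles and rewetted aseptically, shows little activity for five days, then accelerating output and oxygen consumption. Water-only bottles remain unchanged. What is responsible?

Most likely, microorganisms survived irradiation and are regrowing. A lag followed by accelerating carbon dioxide output and oxygen uptake indicates growth, whereas residual enzymes and abiotic reactions give an early flush that fades. Dry soil protects spores and resistant cells such as Deinococcus from radiation, and after rewetting they feed on the killed biomass.

Contamination during rewetting or sampling comes second. The water-only bottles do not exclude it, because they contain nothing for a contaminant to respire.

To distinguish the two, put bottles of sterile dilute broth through the same watering and sampling, and culture soil from unopened irradiated bottles in broth and on R2A agar for two weeks. Plate the active blanks too. Matching organisms from unopened bottles indicate survival, while cloudy handling controls implicate the water, septa or needles, which should then be resterilized or replaced.

For survivors, check the minimum delivered dose, then preincubate the soil moist for several days and irradiate it moist at about 50 kGy. Even that dose does not guarantee sterility, so hold test bottles moist for at least two weeks and plate them before trusting a batch, since an immediate check can miss a few survivors. If anything grows, autoclave for an hour on three successive days and retest, accepting greater changes in soil chemistry. The present blanks should not be subtracted as abiotic background.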